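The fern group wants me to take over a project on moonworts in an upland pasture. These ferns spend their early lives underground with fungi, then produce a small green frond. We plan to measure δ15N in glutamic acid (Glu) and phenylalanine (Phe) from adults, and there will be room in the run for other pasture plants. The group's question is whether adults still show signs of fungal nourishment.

That underground stage catches my attention, because it means the adults may still be partly fed by fungi. In Japanese flowering plants that depend completely on fungi, Glu and Phe both sit about 10‰ above local autotroph values. Trophic position subtracts one from the other and reports an apparent producer. A moonwort value near 1 would therefore settle nothing.

The evidence for green plants is still preliminary, so this is a pattern to look for in ferns, and I shouldn't assume its size.

First, I'll lay out several 2 × 2 m quadrats around moonworts and sample several known autotrophs inside each. These neighbours matter most, as without them I have no measure of enrichment.

Second, I'll clip only fungus-free fronds. Roots containing fungus might blur a rise in Phe.

Third, I'll pair leafy tissue with leaves of similar maturity where I can. I can't promise this helps, but stalks of fungus-fed plants can differ by around 4‰ between emergence and fruiting.

Fourth, I'll calculate ε = δ15N(moonwort) − mean δ15N(quadrat autotrophs), producing one figure for Glu and another for Phe.

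Fifth, I'll request bulk δ13C, δ15N and nitrogen concentration. These tend to be high in fully dependent plants and will give me context.

Sixth, I'll set both ε values beside the spread of the references. If both are well above it, I'll write that the enrichment agrees with a fungal nitrogen source. If just one is, or the rise amounts to a few per mil, I'll regard it as a lead and repeat with matched tissues. If neither is, I'll state that the data offer no support, though a diluted contribution could remain.

Even a large ε won't show how dependent the ferns are, whether carbon moves, or what form the nitrogen takes. I'll explain that scope to the group and add the neighbouring plants to the sample order.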